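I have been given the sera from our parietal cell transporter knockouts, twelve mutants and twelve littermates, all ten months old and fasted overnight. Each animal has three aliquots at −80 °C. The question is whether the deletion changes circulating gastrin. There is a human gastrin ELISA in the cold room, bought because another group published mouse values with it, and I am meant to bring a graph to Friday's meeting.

What would I say on Friday if the bars were level? I could not tell unchanged gastrin from a kit that barely sees the mouse hormone. Neither the citation nor a tidy human standard curve would settle it.

So my first job is to find serum from four mice with proven hypergastrinaemia and four matched normals, fasted like ours. In duplicate they take 16 wells and the study takes 48, leaving 16 for standards and blanks and 16 for spikes and dilutions. I will dilute a high serum down to normal levels, since our mutants may differ only modestly.

I will read the controls before the genotypes, taking the difference in mean natural logs and its Welch interval, then exponentiating both. I need a clear elevation near what that control line should give. If it is flat or badly shrunken, I will report an uninformative run, however good the spikes look, and send untouched aliquots for a mouse-validated radioimmunoassay. Otherwise I can compare the genotypes by the same calculation.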